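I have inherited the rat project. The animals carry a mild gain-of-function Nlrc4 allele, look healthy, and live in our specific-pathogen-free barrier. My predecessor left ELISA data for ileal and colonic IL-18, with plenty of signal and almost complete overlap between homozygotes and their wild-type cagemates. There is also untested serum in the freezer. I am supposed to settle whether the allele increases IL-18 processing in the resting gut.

Why is there so much signal in my controls? Barrier rats still carry commensals, which induce IL-18 and could swamp a weak allele. Sharing cages just gives everyone the same high background. Without microbes, control levels should collapse while allele-driven production may continue.

That expectation rests on slim mouse evidence, so I must verify the drop in wild-type rats.

I'll assay the frozen serum first, since an elevation would help justify months of rederivation. Then I'll request heterozygous embryo transfer into germ-free dams, intercross the offspring, and have sterility checked by culture and 16S PCR. I need both genotypes in isolators and both in the barrier, matched for age and sex. The barrier groups stay because the allele might need microbial ligands.

I'll assay whole ileum and colon from all four groups together, per milligram of protein. For each segment, my test of masking is the germ-free genotype gap minus the barrier gap. My ELISA may also detect precursor, so I won't claim increased processing without a stronger cleaved band on a blot.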